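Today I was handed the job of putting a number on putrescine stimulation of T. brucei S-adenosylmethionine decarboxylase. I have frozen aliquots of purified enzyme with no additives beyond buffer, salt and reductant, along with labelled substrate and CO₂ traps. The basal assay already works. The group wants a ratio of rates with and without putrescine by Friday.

My instinct is to thaw, mix and measure, but plenty of putrescine does not mean prompt activation. This enzyme apparently responds slowly, so I would risk catching it partway and reporting too small a ratio.

I'll cap two tubes, one with 4 mM putrescine and one without, and keep both at 37°C for two hours. Only then will I add warm substrate, maintaining putrescine, and compare blank-corrected rates. Basal activity is said to be unaffected. Since the evidence is slim, I'll also sample out to three hours to confirm a plateau and a stable control.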